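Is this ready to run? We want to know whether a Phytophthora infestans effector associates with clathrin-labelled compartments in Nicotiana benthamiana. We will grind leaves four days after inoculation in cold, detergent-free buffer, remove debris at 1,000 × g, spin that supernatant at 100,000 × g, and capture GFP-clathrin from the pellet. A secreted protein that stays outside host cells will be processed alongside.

Nonspecific sticking is the obvious concern, but your extracellular control would reveal it.

I also looked at what gets thrown away, because sorting by size can remove one class of target before it is measured. Marine microbes collected on a filter, for instance, underrepresent the smallest types, which slip through. In these leaves, the risky step is clearing at 30,000 × g. Effectors co-purify mainly from that pellet and only weakly from the next, probably because plant clathrin lingers on larger endosomes.

That loss requires an intermediate pellet to be discarded, and you make none. Going straight from debris removal to 100,000 × g collects large and small compartments together, so the productive material reaches your beads. Resuspend without detergent and run it as written.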